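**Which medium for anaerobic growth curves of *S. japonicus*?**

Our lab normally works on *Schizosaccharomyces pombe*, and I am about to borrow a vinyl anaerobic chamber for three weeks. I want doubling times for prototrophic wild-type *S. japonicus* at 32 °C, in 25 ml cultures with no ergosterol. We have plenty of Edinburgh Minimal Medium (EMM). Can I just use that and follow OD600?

**Best answer**

Spend your first few days finding out. *S. japonicus* does grow without oxygen or ergosterol, and at 37 °C it can do so in EMM about as fast as in air. However, EMM has also failed under strict anaerobiosis, so experience varies from lab to lab. No one has pinned down the reason, so don't blame temperature or an ingredient. With EMM alone, you could wrongly decide that your yeast needs oxygen.

Set up these replicated cultures at 32 °C:

- Grow *S. japonicus* anaerobically in EMM and in YES (yeast extract with supplements).
- Grow it aerobically in EMM.
- Passage healthy *S. pombe* anaerobically in both media as the negative control.

Start everything overnight in air. For chamber cultures, follow that with an anaerobic preculture in the same medium, purged of oxygen, and inoculate the measurement flasks when it reaches the end of exponential phase. Growth must persist after this passage to count, because even *S. pombe* gets through a few divisions on entering the chamber.

Read the control first. If *S. pombe* is still growing, hunt for oxygen and repeat. If it has stopped and *S. japonicus* keeps growing in EMM, use your EMM. If *S. japonicus* also struggles in YES or in air, go over your stock, media and setup.

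If its only failure is anaerobic EMM, even in the preculture, switch. YES is easiest when rich medium will do. For a defined one, supplement yeast nitrogen base without amino acids with 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and 75 mg/l each of uracil, histidine and leucine. Don't trim it for a prototroph, as the complete mixture is the one known to work. This advice doesn't come from racing them against EMM, but both support anaerobic growth at 30 °C. Verify your choice at 32 °C, then measure doubling times using the same preculture routine.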